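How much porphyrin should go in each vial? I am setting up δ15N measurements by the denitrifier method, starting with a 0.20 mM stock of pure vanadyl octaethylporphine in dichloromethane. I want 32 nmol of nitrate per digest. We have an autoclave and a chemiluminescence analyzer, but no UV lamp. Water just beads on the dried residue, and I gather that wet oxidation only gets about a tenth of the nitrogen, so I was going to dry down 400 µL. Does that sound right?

Use 40 µL, and digest it in strongly alkaline persulfate. That is 8 nmol of porphyrin, or 32 nmol of nitrogen, and you can expect almost all of it to become nitrate. Your 400 µL would give about ten times what you want.

The beading is misleading. Low yields from persulfate alone seem to come from the formulation, most likely insufficient hydroxide, though the mechanism has not been proved. Never adopt someone's yield without looking at how much base they used.

For 100 mL of reagent, take 2.0 g of NaOH (0.5 M) and 1.35 g of recrystallized K2S2O8 (0.05 M). Evaporate your aliquot completely in a combusted vial, add about 1 mL, and tighten the cap. Try 120°C for 55 minutes, and include blanks containing the same amount of evaporated solvent.

Then calculate yield = (nmol nitrate − nmol blank)/32. Should it come out low, recheck the NaOH before worrying about solubility.

You should not need a lamp for this compound. Natural extracts are less certain, so arrange irradiation for those until treated and untreated splits match in yield and δ15N.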